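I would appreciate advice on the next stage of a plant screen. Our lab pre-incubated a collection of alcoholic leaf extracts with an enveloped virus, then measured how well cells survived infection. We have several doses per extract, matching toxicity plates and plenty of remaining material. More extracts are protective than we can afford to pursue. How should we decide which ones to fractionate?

Base the decision on the protection left after accounting for pheophorbide A. Most such extracts contain this product of chlorophyll degradation, and a trace can produce a convincing hit even when incubation is dark. Neither high protection nor the pigment's mere presence tells you whether anything else is active.

First, determine its mass fraction in each sample by HPLC at 650 nm against authentic material. Multiplying by extract dose gives its concentration, c.

Second, establish its curve in three independent runs using your virus, cells and lighting. Its effect has not been consistent across laboratories, so verify it yourself. Fit P(c) = c^h / (EC50^h + c^h), with slope h, and subtract P(c) from each measured fractional protection.

Third, examine the lowest strongly protective, non-toxic dose, going lower if the pigment alone predicts nearly complete protection. Advance extracts above 80% whose excess outweighs the combined uncertainty, largest excess first. Ten percentage points is a starting estimate of assay noise.

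Repeat the subtraction after each separation, because the pigment will accumulate in certain fractions.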